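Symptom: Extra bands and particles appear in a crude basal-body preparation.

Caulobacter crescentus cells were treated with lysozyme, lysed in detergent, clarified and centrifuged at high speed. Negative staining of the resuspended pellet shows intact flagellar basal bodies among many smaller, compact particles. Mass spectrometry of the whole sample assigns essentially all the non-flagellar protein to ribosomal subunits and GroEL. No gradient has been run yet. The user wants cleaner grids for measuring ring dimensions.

Diagnosis: Begin with the identity of the contaminants. When several abundant ones share a peptidoglycan-binding domain, as OmpA-like proteins do, undigested wall may be holding them in particles that follow the target through a gradient. That situation calls for digesting the resuspended high-speed pellet with lysozyme and EDTA and pelleting again.

Here the contaminants are ribosomes and GroEL. Both are cytoplasmic assemblies large enough to sediment by themselves, and neither is held together by the wall. Further digestion would not remove them. Keep the existing lysis procedure and continue to the usual gradient.

Action:

1. Resuspend the pellet gently in 10 mM Tris, 500 mM NaCl and 5 mM EDTA, with the detergent already in use. High salt and EDTA also help to break up ribosomes.
2. Remove any undispersed clumps with a brief low-speed spin, and save a little of the sample for comparison.
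3. Add CsCl to 30% (w/v). Centrifuge at about 215,000 × g for 17 hours in a small swinging-bucket rotor, after checking that it is rated for this speed and solution density.
4. Collect small fractions across the whole tube. RNA-rich material is much denser than protein and should move towards the bottom.
5. Dilute each fraction in detergent buffer containing 500 mM NaCl, then pellet and resuspend it to remove the CsCl.
6. Examine the fractions by SDS-PAGE and negative staining, and pool those with the most intact basal bodies and the least background.
7. Confirm the principal bands by mass spectrometry, since an unrelated protein can run at the same position as a flagellar subunit.

If GroEL persists, use a sucrose velocity gradient, in which the much larger basal bodies sediment faster. GroEL looks like a small ring when viewed end-on, so exclude it from the measurements. Where a mutant lacking the basal body is available, check that the particles being measured are absent from it.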